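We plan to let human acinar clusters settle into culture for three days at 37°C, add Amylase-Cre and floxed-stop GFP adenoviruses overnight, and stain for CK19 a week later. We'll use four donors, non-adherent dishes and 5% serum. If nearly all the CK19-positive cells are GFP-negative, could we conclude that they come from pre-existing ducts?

**Best answer:** Look at the gap between preparing your material and recording what it is. Anything left active through such a gap can keep converting, so you find too little of the early form and too much of the later one. In some sequencing assays, for instance, stray DNA signal builds up during a long incubation, probably because an enzyme from an earlier step is still cutting.

Your cells change by another route, rapidly becoming duct-like and silencing amylase. Many former acinar cells will be unable to make Cre by the time the virus arrives. They'll be CK19-positive and GFP-negative, and you would wrongly credit them to the ducts.

Cold keeps these cells differentiated without preventing adenoviral transduction, so label them on isolation day, overnight at 4°C, using each virus at a multiplicity of 100 without serum. Wash, restore the serum and move to 37°C, scoring GFP about five days later. Check acinar specificity early and include a reporter-only control. This marks more cells than even an immediate warm night, nearly 30% when plated directly, though you should confirm that in suspension. Since most cells still go unmarked, draw your conclusions about origin from the green ones.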